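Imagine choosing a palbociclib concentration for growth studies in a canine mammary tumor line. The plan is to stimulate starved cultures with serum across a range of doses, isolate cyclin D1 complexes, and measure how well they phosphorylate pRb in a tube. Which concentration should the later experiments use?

Each pull-down signal sums only the complexes its antibody catches, so one pool can lose activity unnoticed in another. In restimulated human HCT116 K7AS cells, palbociclib repeatedly lowers CDK4 activity and T172 phosphorylation in p21 precipitates but not cyclin D1 precipitates, on unquantified blots. Whether dog cells follow suit is open, so assay and report both. Probe lysate for the canine counterpart of pRb phospho-T826, a lightly tested marker that must rise with serum and fall with drug. Choose the lowest dose that suppresses it, regardless of lingering cyclin D1-associated activity.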